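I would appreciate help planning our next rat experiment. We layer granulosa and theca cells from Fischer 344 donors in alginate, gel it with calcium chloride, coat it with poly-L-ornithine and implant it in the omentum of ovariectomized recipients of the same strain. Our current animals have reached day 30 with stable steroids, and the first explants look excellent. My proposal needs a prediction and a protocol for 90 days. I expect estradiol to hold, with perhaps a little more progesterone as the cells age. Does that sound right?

The usual forecast extends the day-30 plateau and allows for luteinization, but it assumes that the gel stays unchanged. In capsules like yours, estradiol can decline from about day 40-60, though remaining above untreated levels. Meanwhile progesterone can stay flat, FSH and LH suppressed, and capsules intact with viable cells and little fibrosis. Results conflict across laboratories for unknown reasons, and uncoated calcium beads under the skin can sustain output, so test your own system as follows.

1. Give priority to measuring estradiol every week through day 90, alongside the other hormones. Include the rats already implanted, and keep the full schedule during days 60-90, when differences should be clearest.

2. Consider a group crosslinked with strontium chloride, keeping an otherwise identical calcium group. Strontium may prevent both visible calcification and the decline, but the evidence is slim and it is not always needed. Choose its concentration by piloting capsule integrity, viability and secretion.

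3. Include ovary-intact rats and ovariectomized rats given empty capsules made with each crosslinker, since strontium can act on bone.

4. Calculate the retained fraction for each formulation as R = (T90 − C90)/(T30 − C30), where T and C are mean estradiol in treated and matching empty-capsule rats on those days. A value near one indicates stable output. Also compare within-animal slopes after day 40 between crosslinkers.

5. Retrieve capsules early and late, look for mineral, and confirm it with von Kossa staining.

6. Read the results together. If estradiol alone falls, suspect the gel first. Deposits and decline found only with calcium implicate it. If both formulations decline or progesterone rises, investigate cell loss, oxygen supply and luteinization.

In the proposal, describe calcification as a hypothesis, since gel stiffness could also be responsible. Plan to retest before going beyond 90 days or changing the site, cell type or immunological match.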